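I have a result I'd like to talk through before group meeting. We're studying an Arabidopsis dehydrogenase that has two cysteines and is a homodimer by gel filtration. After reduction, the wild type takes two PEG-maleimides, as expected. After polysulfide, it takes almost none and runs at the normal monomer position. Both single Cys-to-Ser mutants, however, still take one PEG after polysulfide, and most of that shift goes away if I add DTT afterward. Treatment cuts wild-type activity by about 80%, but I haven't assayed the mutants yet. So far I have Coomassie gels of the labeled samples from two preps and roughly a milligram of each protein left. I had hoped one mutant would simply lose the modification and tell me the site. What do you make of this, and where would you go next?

Your wild type most likely forms a bridge between the two cysteines within each subunit, which explains the unshifted monomer. Either cysteine appears to take up sulfur, so there may be no single site. The mutants could carry free persulfides, but a lone cysteine can also form a sulfur bridge to the other subunit. Labeling can break that bridge, giving the same DTT-reversible PEGylated monomer.

- First run all three proteins unlabeled, with and without polysulfide, nonreducing and unboiled. A mutant that stays monomeric supports a persulfide, while a dimer that disappears on labeling suggests a cleaved bridge. The two may differ.
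- Assay the mutants, untreated, treated and DTT-rescued, alongside wild type. Active, resistant mutants would implicate the intramolecular bridge, while inhibition without crosslinking would mean persulfidation alone can suffice.
- Reduce treated wild type, desalt and relabel. Recovering both PEGs would rule out irreversible oxidation.
- Get intact masses without reductant, including the dimer range. Relative to reduced protein, a disulfide is 2 Da lighter and a trisulfide 30 Da heavier. Tens of micrograms should do.

At group meeting, I'd present it as a probable intramolecular bridge whose sulfur content remains open, with either persulfides or labile intersubunit bridges in the mutants.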